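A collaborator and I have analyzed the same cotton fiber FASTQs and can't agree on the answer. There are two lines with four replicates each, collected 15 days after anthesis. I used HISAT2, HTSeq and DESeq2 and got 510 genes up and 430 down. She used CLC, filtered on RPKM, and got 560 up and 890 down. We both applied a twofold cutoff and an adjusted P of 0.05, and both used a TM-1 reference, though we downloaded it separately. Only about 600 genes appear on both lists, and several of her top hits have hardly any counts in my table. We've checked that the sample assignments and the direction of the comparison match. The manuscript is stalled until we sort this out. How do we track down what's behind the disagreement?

I'd suspect multimapping reads first. Cotton's A and D homoeologs are very similar, and HTSeq discards reads that align to multiple places, whereas CLC normally distributes them. That would explain her top hits having almost no counts in your table.

Before rerunning anything, compare assembly and annotation versions, because TM-1 releases differ in gene models and IDs. Then open ten disputed genes in IGV with both alignments. Plenty of reads with NH tags above 1 indicates multimapping. Unique reads outside your exons indicate annotation differences. Uncounted unique reads within exons suggest overlapping genes or wrong strandedness: HTSeq defaults to stranded=yes, while dUTP libraries need reverse. Reads present only in her alignment suggest CLC's more permissive matching.

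Her excess of downregulated genes may have a separate cause. Plot your log fold changes against hers. An overall offset suggests normalization, since abundant fiber transcripts can distort scaling by total reads. If her extra hits are poorly annotated and share a similar fold change, BLAST them against nuclear and organellar rRNAs. Her annotation may list ribosomal DNA segments as genes, which shift together when rRNA content differs between groups. Remove any such models before normalizing, whichever counting tool you use.

Next, run her unfiltered counts through your DESeq2 script. If the lists converge, filtering or statistics is responsible. Many mismatches will simply be genes straddling the cutoffs.

For the manuscript, agree on one reference and use Salmon, tximport and DESeq2, filtering on counts. Where homoeologs can't be distinguished, sum and report them as pairs. Confirm any disputed gene central to the paper with homoeolog-specific RT-qPCR.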